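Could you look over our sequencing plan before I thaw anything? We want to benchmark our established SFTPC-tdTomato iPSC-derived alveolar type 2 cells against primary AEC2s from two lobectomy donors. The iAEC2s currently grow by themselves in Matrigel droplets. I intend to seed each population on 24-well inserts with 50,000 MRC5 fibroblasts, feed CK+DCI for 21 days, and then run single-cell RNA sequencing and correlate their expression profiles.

Identical treatment is the usual way to be fair, but here it alters the cells being judged. A week with MRC5 is enough to reduce iAEC2 SFTPC and turn a subset into KRT17-positive transitional cells, depressing your correlation.

Seed only the donor cells with fibroblasts on day 0. Around day 14, plate the faster-growing iAEC2s without feeders at 400 cells/µL of Matrigel. Capture both at comparable confluence on day 21, and disclose the unequal feeders and durations.

Generality across lines is uncertain, but a seven-day coculture stained for SFTPC and KRT17 will test yours.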